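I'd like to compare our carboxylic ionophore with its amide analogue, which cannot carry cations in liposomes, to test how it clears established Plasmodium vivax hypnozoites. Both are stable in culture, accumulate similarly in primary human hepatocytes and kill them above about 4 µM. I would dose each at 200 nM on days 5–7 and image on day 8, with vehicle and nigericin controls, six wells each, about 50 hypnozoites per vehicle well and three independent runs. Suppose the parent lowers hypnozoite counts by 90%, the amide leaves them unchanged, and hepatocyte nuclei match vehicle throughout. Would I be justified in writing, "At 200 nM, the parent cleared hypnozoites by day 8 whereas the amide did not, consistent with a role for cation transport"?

I need to consider what else could produce this contrast. The parent could simply be injuring the host cells, but 200 nM is twentyfold below the lethal range and nuclei match vehicle. Selective loss of the few infected cells wouldn't show in that count, nor would subtler changes in host Golgi or endosomal pH. Both would still be routes to removing hypnozoites, though, and my sentence doesn't say whose membranes matter.

The amide loses a charge as well as its transport activity, so it might fail through poor exposure. Similar stability and accumulation dispose of the simple version of that. It could still distribute differently within the cell or miss a protein that binds the carboxylate, which prevents me from claiming proof of mechanism, but I am only claiming consistency. Its similar toxicity above 4 µM suggests a transport-independent effect at high doses, which doesn't undermine a contrast at 200 nM.

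Could an ionophore hide parasites by disturbing them or their staining? Fixed-cell imaging doesn't depend on a maintained pH gradient, and I am counting whole parasites after three days of exposure. A lag in removing dead forms would make me underestimate the effect. Slowed schizonts mistaken for hypnozoites would also raise the treated count. Starting on day 5 puts treatment well after invasion, so blocked entry can't explain the loss, and I make no claim about later relapse.

The vehicle has its own control, while nigericin shows that the assay responds to a known carrier, without my argument depending on its specificity. With about 300 control hypnozoites per run, a fall to about 30 across three independent runs is far beyond counting noise.

Nothing here defeats a statement limited to one dose, one time point and consistency with transport. I would run the comparison as planned and, given those results, write the sentence with the 90% reduction reported alongside it.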